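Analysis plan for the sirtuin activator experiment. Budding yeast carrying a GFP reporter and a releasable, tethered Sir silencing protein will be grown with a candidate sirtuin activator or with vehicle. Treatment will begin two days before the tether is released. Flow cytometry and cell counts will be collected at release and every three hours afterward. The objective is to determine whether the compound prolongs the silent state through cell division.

The customary endpoint, final off fraction divided by initial off fraction, will be used only if starting distributions match. Division cannot equalize starting chromatin, and treatments expected to strengthen silencing can weaken it before release, as limited evidence indicates for glucose restriction in fission yeast. We will therefore first compare whole prerelease histograms with silenced vehicle and unsilenced controls, gating at the 99th percentile of GFP-negative cells. Matching groups will be compared by doublings and hours. Otherwise, we will report altered initial silencing, with inheritance unresolved.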